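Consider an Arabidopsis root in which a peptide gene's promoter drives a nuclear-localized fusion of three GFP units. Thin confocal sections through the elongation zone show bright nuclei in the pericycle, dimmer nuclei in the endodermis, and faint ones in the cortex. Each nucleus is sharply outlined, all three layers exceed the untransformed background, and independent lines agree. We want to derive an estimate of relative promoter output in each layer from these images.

Fluorescence in a cell arises from reporter made there or inherited, plus any net import from neighbors, on top of background. For layer i, we can write

F(i) = B(i) + k × [L(i) + M(i)],

where B is background, k is detection efficiency, L is locally made or inherited protein, and M is net import.

M matters when a construct yields a small, mobile product. ER-targeted mCherry, for example, can generate free protein of about 27 kDa that crosses plasmodesmata and fills neighboring nuclei and cytoplasm, imitating weak expression. Here the reporter is a triple GFP of roughly 80 kDa, held in the nucleus and too bulky to pass readily between these layers. We can therefore set M to zero, and the nuclear signal is simply the intended localization.

With comparable detection across layers, k cancels:

L(i) / L(pericycle) = [F(i) − B(i)] / [F(pericycle) − B(pericycle)].

Measure unsaturated nuclei at fixed settings and similar depths, subtract each layer's untransformed background, and average the ratios across roots. Subject to the usual allowances for nuclear size, reporter persistence and dilution, read the gradient as graded promoter activity.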